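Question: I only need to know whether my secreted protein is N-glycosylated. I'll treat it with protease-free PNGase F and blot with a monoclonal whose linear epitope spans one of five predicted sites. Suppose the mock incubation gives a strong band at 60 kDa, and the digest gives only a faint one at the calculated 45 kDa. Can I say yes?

Best answer: Proteolysis is the usual objection, but your enzyme is protease-free and the mock incubation covers proteases in the sample.

More interesting is that your treatment may change the very patch being detected, and altered forms can go uncounted. In zebrafish egg sugar chains, for instance, an enzyme used to detect terminal galactose misses it when it sits on another galactose. PNGase F can similarly weaken or erase binding across an occupied site, even for a glycan-independent antibody, possibly because it converts asparagine to aspartate.

That misleads you when you infer amount or absence from intensity. Your question depends on position. Poor binding might explain the faintness, but it cannot move a band by 15 kDa. So yes, report the protein as N-glycosylated on the strength of the shift.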